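Short peptides can form β-sheet fibrils yet show no apparent 4.8 Å strand reflection in solution wide-angle X-ray scattering (WAXS). A peak near 6 Å can appear instead. Reading this as loss of β-structure misclassifies the sample, and in a truncation series you can overestimate the minimum sheet-forming length by about three residues. If a shortened sheet-forming peptide still forms fibrils, your best bet is that it still contains β-sheets.

Expect such peptides to keep their β-sheet infrared band. This is not a like-for-like comparison, because infrared uses chloride salts in D₂O, whereas scattering samples may be trifluoroacetate salts in H₂O. Counterion, solvent or age could make the two samples differ in structure.

Reflections depend on the whole lattice, so strands can sit 4.8 Å apart without giving that peak. One possible explanation is that oblique packing removes the reflection and 6 Å is the stacking distance between sheets, as in some alanine-rich peptides whose sheets stack about 5.5 Å apart. Alternatively, the strand peak may be too weak to detect in a dilute, partly disordered sample, with the 6 Å peak coming from another lattice spacing or a coexisting crystalline form.

Anyone assigning secondary structure without the 4.8 Å peak needs an independent check. Exchange trifluoroacetate, which obscures the amide I region, for chloride, then split one D₂O preparation for same-day infrared and WAXS, making sure aggregates are in the beam. A strong, narrow band near 1620 cm⁻¹ indicates β-sheets, even alongside signals at 1640–1660 cm⁻¹, though less extended sheets can absorb at 1630–1635 cm⁻¹ instead.

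Splitting one preparation matches concentration, acidity, counterion and age. Calculate spacings as d = 2π/q. If the 4.8 Å peak returns, suspect that preparation or weak signal explains its earlier absence.

Routine cryo-electron microscopy and small-angle scattering are workable ways to establish fibrils, though neither gives secondary structure. Bundling, phase separation and larger fibril cross-sections are supporting signs of altered packing, but cannot assign the 6 Å peak. To estimate cross-sections, fit an elliptical cylinder and calculate πab from its semiaxes.

This behavior holds for end-capped semenogelin I fragments of about 7–9 residues, near 2 mM and pH 8, on a laboratory instrument. Slightly longer fragments and many familiar amyloids show the usual reflection, which remains good evidence of β-structure when present. In other peptide families, check before trusting its absence.

By default, let infrared decide secondary structure. When the band and fibrils are present, report β-sheet fibrils with no detectable 4.8 Å reflection, and offer sheet stacking only as a tentative assignment for the 6 Å peak.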